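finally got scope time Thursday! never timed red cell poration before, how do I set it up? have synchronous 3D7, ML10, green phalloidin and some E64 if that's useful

Percoll-purify late schizonts and hold them in about 25 nM ML10 for 3 to 4 hours. Wash twice in warm medium, then resuspend in phenol red-free medium with roughly 200 nM phalloidin, which enters through the pores and outlines the red cell. Leave E64 out for timing, as it can delay poration as well as stop bursting.

Settle a sparse monolayer on glass at 37 °C, gassed or HEPES-buffered. Pilot for 45 minutes with DIC every 5 seconds to find your window. Then add dim green in short, fast bursts, since pores precede bursting by seconds. Time vacuole rupture and first phalloidin signal from the first wash, counting cells already green or burst separately. If you miss poration, bursting gives its upper bound.

Include a DIC-only dish to check for light-induced delay, and one with 50 µM E64 to confirm labelling. The E64 delay isn't seen in every lab, so compare vacuole rupture times. Preheat the stage for an hour, and wash each aliquot just before imaging.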